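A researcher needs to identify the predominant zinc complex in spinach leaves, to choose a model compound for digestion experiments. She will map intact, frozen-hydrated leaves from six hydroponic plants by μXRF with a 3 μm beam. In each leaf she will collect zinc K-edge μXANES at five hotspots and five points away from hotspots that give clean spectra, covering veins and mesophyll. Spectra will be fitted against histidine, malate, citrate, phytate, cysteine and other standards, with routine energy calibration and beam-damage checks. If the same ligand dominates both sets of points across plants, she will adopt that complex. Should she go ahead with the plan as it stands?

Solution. The quantity required is the complex holding the largest share of total leaf zinc, since digestion acts on the whole leaf. Start with whether the measurement preserves that chemistry. Frozen-hydrated tissue limits redistribution and drying artefacts, and beam damage is already being checked. Hydroponic supply can affect speciation, but at ordinary nutrient levels this only defines which spinach the answer describes.

Next consider discrimination. Zinc XANES separates sulfur from oxygen or nitrogen coordination reasonably well, whereas malate and citrate look very similar. She may have to settle for a ligand class, which is adequate for choosing a model because those two carboxylate complexes are both labile during digestion.

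The remaining question is whether the points represent the zinc. Microbeam speciation works most comfortably in metal-rich material such as hyperaccumulators. Ordinary spinach contains only around five to ten milligrams of zinc per kilogram fresh weight, and a 3 μm beam through typical hydrated mesophyll may yield a poor spectrum. Requiring clean spectra away from hotspots therefore risks selecting lesser accumulations. Both sets could then agree because both sample concentrated zinc, and six plants would merely repeat the bias. Covering veins and mesophyll does not remove selection within either tissue.

The effect could be large enough to reverse her choice. Suppose measurable sites occupy 2% of the volume at ten times the concentration elsewhere. They hold 20 parts of zinc against 98, or about 17%. Phytate could dominate every accepted spectrum while most zinc was bound to dilute, soluble organic acids, and these forms behave very differently in the intestine.

She should therefore amend the plan before proceeding. The bias is a substantial risk, though unproven, and her present agreement rule cannot reveal it. She should collect bulk XANES on cryogenically ground, never-thawed leaf from each plant and choose the model compound from those fits, using the microprobe data to show where the forms occur.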